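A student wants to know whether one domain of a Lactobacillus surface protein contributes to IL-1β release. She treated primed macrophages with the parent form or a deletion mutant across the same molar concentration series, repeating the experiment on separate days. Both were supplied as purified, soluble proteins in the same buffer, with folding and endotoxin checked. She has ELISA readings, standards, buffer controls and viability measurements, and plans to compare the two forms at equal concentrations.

Compare the two forms at equal molar concentrations, as planned. The justification follows from how each reading arises.

A well's IL-1β consists of background release plus the response to the stimulus, with some measurement error. If the cells, buffer, timing and dose are shared, subtracting one form's reading from the other's cancels the background and estimates the effect of the deletion.

With whole bacteria, that reasoning can fail. A deletion may change how many organisms are phagocytosed, particularly after serum opsonization, so equal inputs can produce unequal intracellular loads. Here the cells received purified, soluble proteins. There is no bacterial load to differ, and the concentration pipetted is the dose of interest. Colony counts and a phagocytosis block are unnecessary.

The usual analysis therefore applies.

1. Convert absorbances to IL-1β concentrations using each plate's standards, correcting for dilution. Dilute and repeat any samples above the standard range.
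2. Subtract the mean of the primed, buffer-only wells from the same day, since this estimates the background.
3. Inspect viability at each dose. Dying cells can release precursor IL-1β that some ELISAs detect, so flag doses with substantial cell loss.
4. Average technical replicates within each day. They share a cell preparation, so the independent experiments supply the sample size.
5. Plot release against log concentration for each form. If the curves reach plateaus, fit their maxima and half-maximal concentrations. Otherwise, compare responses within the tested range.
6. Calculate the differences between forms within each day, and report their means with confidence intervals.

A lower or right-shifted mutant curve supports a contribution from the domain. Overlapping curves with narrow intervals support no detectable contribution over these concentrations in these cells. Wide intervals mean that more independent repeats are needed.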